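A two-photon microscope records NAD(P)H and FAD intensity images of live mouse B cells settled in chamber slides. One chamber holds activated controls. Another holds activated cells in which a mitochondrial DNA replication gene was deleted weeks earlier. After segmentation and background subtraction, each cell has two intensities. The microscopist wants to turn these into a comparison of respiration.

Call the NAD(P)H intensity N and the FAD intensity F. Then R = F/(N+F) = 1/(1+N/F), so anything that lowers N/F raises R.

Respiration consumes NADH. Blocking it suddenly raises N and lowers R, which tempts us to equate high R with strong respiration.

However, N reflects both pool size and the fraction reduced, and intensity cannot separate them. Write activated N as its resting value plus an activation gain. A lasting replication defect can remove nearly all that gain. With F similar or higher, R then exceeds the control value despite weaker respiration.

Three requirements follow. To measure the gain, image resting and activated cells of each genotype at identical settings and temperature. Because fuel also changes N, first equilibrate parallel chambers for 45–60 minutes with and without glucose. To expose respiration itself, image before and after oligomycin, titrated around 10 µM, until N stabilizes. Respiring cells brighten, whereas high R with nearly unchanged N suggests a defect.

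Laboratories differ on the reversal, so verify your interpretation by measuring oxygen consumption.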